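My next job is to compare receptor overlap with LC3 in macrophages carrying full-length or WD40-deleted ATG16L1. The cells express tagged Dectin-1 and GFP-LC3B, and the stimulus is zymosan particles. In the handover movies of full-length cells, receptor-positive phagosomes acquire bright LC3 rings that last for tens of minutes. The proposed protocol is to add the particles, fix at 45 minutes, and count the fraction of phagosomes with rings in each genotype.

I would reach for bafilomycin A1 if contact with LC3 were too short-lived to capture, as it probably is for IL-10RB after IL-10. These rings persist for tens of minutes, so an ordinary fixed sample will catch them. They also reflect LC3-associated phagocytosis, an established V-ATPase-dependent process, and the drug would suppress the very signal I need. I will follow the protocol as written, giving both lines zymosan alone and fixing at 45 minutes. Then I will compare the ring-positive fractions and note the total phagosomes per cell.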